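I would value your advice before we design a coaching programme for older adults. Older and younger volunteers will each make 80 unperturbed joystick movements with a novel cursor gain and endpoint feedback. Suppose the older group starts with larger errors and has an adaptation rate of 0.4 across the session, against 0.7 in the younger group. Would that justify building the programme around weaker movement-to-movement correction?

That result would not be enough. Rates are lower early in such tasks, and unequal starting errors can create an apparent adaptation gap.

Set a conservative cutoff beyond which both groups' errors are level. Using only later movements, fit each person's change in signed error against their preceding error, and take minus the slope. Compare the groups again, bearing in mind that independent noise gives about one, so higher need not mean better correction. If the gap disappears, do not base the programme on a correction deficit.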